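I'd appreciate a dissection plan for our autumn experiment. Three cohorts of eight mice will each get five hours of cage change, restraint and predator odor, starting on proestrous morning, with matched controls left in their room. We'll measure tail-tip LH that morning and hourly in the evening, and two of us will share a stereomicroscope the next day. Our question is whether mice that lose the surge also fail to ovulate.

Tease open the whole oviduct with fine needles whenever its ampulla is unswollen or gives no oocytes. Expect most stressed mice without a surge to be empty throughout. The occasional exception has oocytes lower in the tube, and stopping at the ampulla would give the wrong answer to your question for that animal. Very few such mice are known and entire cohorts can have none, so search the third cohort as thoroughly as the first.

Book the microscope for about 16 to 17 hours after the expected LH peak. Transfer both oviducts, with ovaries and a stub of uterus, into buffered saline. Once you have seen cumulus-enclosed oocytes in the controls' swollen ampullae, puncture and count the other swollen ampullae and search the remaining tubes. Have your partner record numbers, positions and damage.

Call surges independently, using the morning LH mean plus three standard deviations. Then tabulate surge status against ampullary oocytes, lower oocytes, and none in either oviduct. Because lower oocytes might mean either early ovulation or quicker passage, keep that class separate and state that its timing is unconfirmed.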